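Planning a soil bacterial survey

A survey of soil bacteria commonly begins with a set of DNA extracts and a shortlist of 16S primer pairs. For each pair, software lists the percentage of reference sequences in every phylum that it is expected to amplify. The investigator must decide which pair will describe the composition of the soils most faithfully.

Read shares are competitive: a taxon's share equals its starting share times its fold amplification, divided by the sum of those products over all taxa. A phylum with poor predicted coverage can therefore come out inflated if its neighbours amplify worse. Before rejecting any pair, sequence replicate extracts with each, and measure group-to-total copy ratios in those extracts by qPCR. Compare the two shares, looking for surpluses as well as shortfalls. Also check both weighted scores and simple mismatch totals against the reads, as limited evidence favours the simple totals.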